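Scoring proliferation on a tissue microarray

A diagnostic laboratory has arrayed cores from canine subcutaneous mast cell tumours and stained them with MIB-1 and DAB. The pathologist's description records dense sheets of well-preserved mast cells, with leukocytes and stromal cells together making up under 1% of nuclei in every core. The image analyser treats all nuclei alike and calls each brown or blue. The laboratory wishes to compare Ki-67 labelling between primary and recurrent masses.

These cores consist almost entirely of tumour cells. In inflamed tumours, faint nonspecific staining of granulocytes can raise automated scores, and counting only intensely stained nuclei per mm² may then help. Here, non-tumour cells could shift the index by less than one percentage point, so the conventional calculation is appropriate. Choose a single threshold above background, verify it on overlays, and report 100 × positive nuclei / total nuclei. Include lightly labelled nuclei, since they also represent cycling tumour cells, and compare the groups using one value per tumour.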